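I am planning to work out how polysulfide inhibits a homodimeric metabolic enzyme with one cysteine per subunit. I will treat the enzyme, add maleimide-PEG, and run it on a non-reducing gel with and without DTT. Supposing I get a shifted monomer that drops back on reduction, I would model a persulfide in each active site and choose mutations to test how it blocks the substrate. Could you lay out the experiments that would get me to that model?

Before modeling anything, add a lane of treated enzyme that never receives maleimide-PEG. Single-cysteine variants of the repressor SoxR give exactly the reversible shift you describe, yet run partly or entirely as dimers without the label. Your enzyme could do likewise, and inhibition by crosslinking would call for different mutations.

1. Incubate 22 µM enzyme with 0.5 mM polysulfide in 100 mM Tris-HCl, pH 8.0, and 150 mM NaCl. Allow 15 minutes at 30 °C for this and each later reagent.
2. Divide it in three. Leave one portion alone, give one 5 mM maleimide-PEG (10 kDa), and give the last the label followed by 1 mM DTT. If PEG remains attached, use more DTT than label.
3. Run all three unboiled on non-reducing SDS-PAGE.
4. If labeling removes a dimer band, repeat after desalting, since leftover polysulfide might open an ordinary disulfide and let the label trap the products. Include a PEG-free portion stopped with N-ethylmaleimide in the loading buffer.
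5. Measure intact masses with and without 5 mM iodoacetamide. Sulfur adds 32 Da and alkylation 57 Da, so a trapped persulfide adds 89 Da. These monomer masses will not tell you what links a dimer.

Would such a dimer really be present in your inhibited enzyme? The label might break a real sulfur bridge, or it might cap persulfides that would only pair up during gel preparation. My best guess would be yes if the band withstands both desalting and the quench while still yielding to the label. If the quench removes it, I would need acid-quenched intact LC-MS evidence before believing it was there.

Build the persulfide model if the unlabeled enzyme is monomeric and the masses agree. If the lanes conflict and you cannot resolve them, report a reducible adduct compatible with a persulfide or a labile bridge, and postpone choosing mutations.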